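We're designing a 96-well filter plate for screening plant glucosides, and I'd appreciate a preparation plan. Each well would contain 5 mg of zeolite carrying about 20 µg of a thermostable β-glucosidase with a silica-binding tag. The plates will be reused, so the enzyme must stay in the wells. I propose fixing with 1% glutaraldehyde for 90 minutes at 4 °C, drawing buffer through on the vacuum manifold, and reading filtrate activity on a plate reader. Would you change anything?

I would raise the glutaraldehyde to 10% and change the liquid you test with. Under these cold, brief conditions, 0.5% leaves roughly half of this enzyme removable, and even 3% falls about a fifth short of the bound activity obtained at 10%. Your 1% lies in that inadequate range. Buffer filtrates would hide the problem because the tag alone resists pH 6 phosphate.

Make the material in capped tubes, where it can rotate. Wash each loaded portion with 50 mM phosphate at pH 6, add 100 µL of 10% (v/v) glutaraldehyde, and keep your planned time and temperature. Wash with 500 µL of buffer three times. Transfer one whole portion per well with a wide-bore tip, as the particles will aggregate.

Reserve a few test wells, plus a few containing unfixed material. Add 100 µL of 1 M betaine, pH 6, to release the tag, wait five minutes at room temperature, and collect by vacuum. Repeat twice, then read filtrates and retained solids. Begin screening once the fixed wells are active and only the unfixed wells yield active filtrates.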